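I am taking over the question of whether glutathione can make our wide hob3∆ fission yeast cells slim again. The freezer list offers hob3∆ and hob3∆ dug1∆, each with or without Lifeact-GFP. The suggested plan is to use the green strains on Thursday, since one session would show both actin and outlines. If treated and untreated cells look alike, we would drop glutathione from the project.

That plan could make me throw away a supplement that works. In hob3∆ dug1∆, glutathione brings untagged cells to about wild-type width, yet tagged cells show no visible change. The tag comes with a milder defect and may leave little to fix, or I might simply miss wall and septum changes by eye. Either way, I need measured widths from untagged cells.

I will thaw untagged wild type, hob3∆ and hob3∆ dug1∆. The last is essential, since cells that keep the degrading enzyme do not narrow even without a tag. Each strain also needs its own untreated culture, or I would credit glutathione with the large correction that the deletion makes by itself.

I will grow three biological replicates in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. After calcofluor staining, I will score width at the septum, septum shape and brightness separately. Rescue is untreated width minus treated width.

The green strains can show large changes in actin patches, but the untagged widths will decide whether we keep glutathione.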